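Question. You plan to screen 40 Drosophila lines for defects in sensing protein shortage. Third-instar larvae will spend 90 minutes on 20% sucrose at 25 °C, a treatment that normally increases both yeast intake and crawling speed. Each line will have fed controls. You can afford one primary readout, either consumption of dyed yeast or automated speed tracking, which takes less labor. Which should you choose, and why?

Model answer. Using speed assumes that two responses to one treatment report the same internal state. But a treatment that withholds one resource may also deplete another, and each shortage can drive its own behavior. The responses then appear together without either being a measure of the other.

Here the resource withheld is protein, and the one probably depleted is water, since 20% sucrose is about 0.58 M, enough to pull water from a larva. A speed screen could therefore collect lines with altered water balance and label them protein-sensing mutants. It could also discard true mutants, which might still accelerate from thirst.

Choose yeast consumption. After this treatment larvae drink about twice as much as fed controls, and 15 minutes on plain water brings their crawling back to roughly normal with no protein supplied. Their extra yeast intake thus does not show that protein hunger drives their speed. The appetite itself does track protein, because it stays normal when the same sucrose is added to complete food.

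Include that sweetened complete diet when confirming hits. If you later want to interpret a line's crawling too, give each readout its own rescue test, comparing fed larvae, larvae left on sucrose, and larvae moved from sucrose to water for 15 minutes.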